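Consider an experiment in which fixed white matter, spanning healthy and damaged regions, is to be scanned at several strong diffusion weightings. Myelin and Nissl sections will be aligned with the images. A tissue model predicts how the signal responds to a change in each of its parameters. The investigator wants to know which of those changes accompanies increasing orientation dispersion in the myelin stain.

The telling detail is that myelin dispersion does not vary by itself. It increases where myelin density decreases, and it moves with Nissl dispersion.

To see why that matters, write a shell's spherical mean, its signal averaged over directions, as

M = fA + (1 − f)E,

where f is the intra-axonal signal fraction and A and E are the intra-axonal and extra-axonal directional averages. Spreading the fibres lowers anisotropy but changes neither average, so ΔM = 0. Lowering f produces a similar overall pattern, except that ΔM = (A − E)Δf. This small shift is the main thing separating the two explanations.

Now let D be myelin dispersion, P myelin density, N Nissl density and Q Nissl dispersion. To first order, any signal summary is

y = a + b₁D + b₂P + b₃N + b₄Q + error.

Taking the covariance with D gives the slope from a regression on D alone:

b₁ + [b₂Cov(P,D) + b₃Cov(N,D) + b₄Cov(Q,D)]/Var(D).

The mean can therefore acquire a slope even when b₁ is zero. In fixed, partly lesioned macaque anterior white matter at b = 7 and 10 ms/μm², the lone regression chooses the fraction swap almost with certainty, while the full equation chooses fibre dispersion. A mean shift passed on by P or Q is a plausible, unconfirmed explanation.

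The procedure follows from this algebra.

1. Measure D, P, N and Q in every registered voxel.
2. Fit the full equation to each shell's mean and anisotropy.
3. Match the b₁ values to model predictions. Do not use b₄ for this purpose, as it still maps to the swap.
4. In other tissues or protocols, also fit D alone on those voxels. A new winner or slopes differing beyond uncertainty exposes shared variance, though not its source, and favours the joint fit. Agreement earns provisional acceptance, since unstained features or poor stain measurements could bias both.
5. Plot b₁ against the winning pattern, because probabilities constrained to total one can flatter a poor candidate. Attribute any leftover mean shift to something besides dispersion. Call a mismatch unexplained, and accept a match.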